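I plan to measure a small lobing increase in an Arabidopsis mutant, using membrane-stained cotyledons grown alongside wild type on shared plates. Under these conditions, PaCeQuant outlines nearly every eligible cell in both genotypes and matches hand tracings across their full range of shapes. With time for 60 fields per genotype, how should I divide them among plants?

Plate differences would be the usual worry, but your genotypes share plates. A subtler issue is that software decides which cells count. Selective collection can conceal extremes, as when lung washes understate fibre damage, possibly because inflamed tissue traps immune cells. PaCeQuant can likewise make a more-lobed mutant look normal, probably by dropping its most elaborate cells. That requires appreciable losses, however, and yours are negligible in both genotypes, with accurate outlines even at the extremes.

Use the automated measurements, and spread your effort over plants. Three independent sowings, each with ten plants per genotype and two fields per plant, would fill your allowance. Image the same cotyledon region throughout, average circularity and solidity within each plant, and compare genotypes with plate as a block.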